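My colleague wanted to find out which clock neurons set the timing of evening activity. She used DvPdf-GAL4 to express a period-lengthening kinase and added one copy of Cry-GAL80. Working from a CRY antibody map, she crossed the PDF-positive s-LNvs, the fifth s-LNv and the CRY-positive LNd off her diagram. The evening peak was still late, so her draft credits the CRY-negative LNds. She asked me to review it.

The PDF neurons could still cause this delay. GAL80 must bind GAL4, and strongly driven cells can escape. In this pairing, one copy blocks the fifth s-LNv and CRY-positive LNd but spares the PDF-positive s-LNvs, despite their CRY, and apparently the CRY-negative LNds. That pattern rests on qualitative imaging, so she should check GFP in her genotype beside siblings without GAL80, co-staining for PDF and PER and scoring projections too. She should then add Pdf-GAL80, which does block this driver in PDF neurons, image again and repeat the assay.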